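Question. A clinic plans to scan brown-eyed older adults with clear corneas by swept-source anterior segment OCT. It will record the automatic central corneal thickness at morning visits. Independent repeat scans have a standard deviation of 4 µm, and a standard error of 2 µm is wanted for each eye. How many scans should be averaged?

Model answer. Averaging automatic outlines invites caution, because a border that is consistently missed stays missed. Iris volume from such scans reads about 7-10% low, as the root and pupil margin are cut off, probably through pigment shadowing and blending with the lens.

That problem needs an obscured or indistinct border. The central cornea lies in front of the iris, so the light crosses no pigment to reach it, and its surfaces stand out against air and aqueous humour. Eye colour is irrelevant here.

The ordinary calculation applies. The standard error is 4/√n µm, which reaches 2 µm when n is 4. Take four scans per eye and average the automatic readings.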